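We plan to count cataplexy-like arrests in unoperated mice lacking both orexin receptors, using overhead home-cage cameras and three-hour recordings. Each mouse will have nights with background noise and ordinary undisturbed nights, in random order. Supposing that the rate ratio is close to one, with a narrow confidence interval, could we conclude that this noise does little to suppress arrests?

Best answer: With any null comparison, ask whether the reference condition could have produced the effect too. A toxic protein can look innocent, for example, when the control protein also kills the cells. Such masking requires a control that does something. In your strain, pontine cannulation plus vehicle can wipe out about 95% of arrests, unlike intraperitoneal saline, leaving fewer than one per session to suppress.

Your control nights involve no implant, infusion or handling. They are the natural baseline, so no control procedure can have lowered it. Yes, draw the ordinary conclusion for this noise level, and report the paired rate ratio with its interval.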